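When cultured Plasmodium falciparum early rings receive a subcurative dihydroartemisinin (DHA) pulse, the fraction staining for the early gametocyte protein Pfs16 rises within that cycle, while gametocyte reporter and Giemsa counts stay about level. The gap is enough for staining alone to suggest increased sexual conversion when the other readouts do not. Base same-cycle conversion on Giemsa counts or an independent reporter. Both are workable, though neither is proven more accurate.

This isn't a like-for-like comparison, because the readouts differ in timing, inhibitor, detection method and denominator. DHA may switch on some gametocyte genes without further development. Alternatively, true converts may die or stall before counting, or damaged asexual parasites may stain positive or drop out of the denominator. An early reporter shows no clear rise either, which weighs against later death as the explanation.

1. Split synchronised early rings into DHA and no-drug arms on day 0. Choose a pulse that most parasites survive, such as 5 or 10 nM for three hours.
2. Wash out the drug, then block asexual multiplication with 50 mM N-acetylglucosamine from day 1 onwards. For Pfs16 staining, give a separate aliquot the egress inhibitor ML10 (80 nM) instead, from 30–35 hours after invasion until smearing at 48–53 hours.
3. On day 1, before schizonts rupture, measure total parasitaemia in each arm.
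4. On day 4, count gametocytes per red cell on Giemsa smears.
5. Calculate percentage conversion as 100 × day-4 gametocytaemia / day-1 parasitaemia. Report gametocytaemia too, since a shrinking denominator raises the rate.

Artemisinins can kill immature gametocytes, so late counts can miss converts. An early reporter, such as gexp02 read at 30–40 hours after invasion, helps separate conversion from later death but requires a transgenic line.

If you must rely on Pfs16 or suspect delayed gametocytes, compare treated-to-control ratios for staining, both per parasite and per red cell, with Giemsa counts on days 4 and 6 in replicate cultures. Agreement supports using Pfs16, a rise only per parasite points to the denominator, and extra gametocytes appearing only on day 6 make a later smear the first thing to try.

The discrepancy is known in NF54-10.3-Tom rings pulsed 1–6 hours after invasion, so check before relying on same-cycle staining with other lines, stages or drugs. Pfs16 remains suitable for measuring conversion in the cycle after ring or trophozoite exposure, where the readouts agree. Measure that cycle separately, because its conversion can change even when same-cycle counts do not.

By default, calculate same-cycle conversion from day-4 gametocytes, and report a Pfs16-only rise as increased marker positivity with conversion unconfirmed.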